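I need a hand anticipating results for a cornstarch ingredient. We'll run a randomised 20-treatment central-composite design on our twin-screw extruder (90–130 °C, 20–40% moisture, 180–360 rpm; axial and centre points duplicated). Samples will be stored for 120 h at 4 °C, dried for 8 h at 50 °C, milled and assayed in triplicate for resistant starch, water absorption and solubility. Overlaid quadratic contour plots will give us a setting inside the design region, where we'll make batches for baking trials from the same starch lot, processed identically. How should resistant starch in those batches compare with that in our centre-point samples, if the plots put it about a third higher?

Extrusion gelatinises and shears starch, freeing amylose chains that reassociate during cold storage into structures that resist digestion. Temperature, moisture and screw speed govern how much amylose is freed and how readily it reassociates. These responses are usually smooth enough for a quadratic to approximate them over a bounded region, and a central-composite design is built to estimate that curvature.

The main thing to weigh is that choosing the best-looking spot on a fitted surface tends to favour places where noise has helped, making the prediction a little optimistic. For that to erase a gain of a third, the fitting error would have to be about as large as the gain itself. Your surface pools information from all the runs, randomisation guards against drift, and the duplicated points let you check run-to-run error and lack of fit. You are also interpolating within the design, using the same starch lot and the same storage, drying and milling, so the fitted relationship should carry over to the new batches.

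Expect those batches to contain about a third more resistant starch than the centre-point samples, allowing for ordinary run-to-run scatter and perhaps a slight shortfall. For example, if the centre points average 3.0 g per 100 g, the new batches should be near 4.0 g per 100 g, measured on the milled ingredient before baking.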